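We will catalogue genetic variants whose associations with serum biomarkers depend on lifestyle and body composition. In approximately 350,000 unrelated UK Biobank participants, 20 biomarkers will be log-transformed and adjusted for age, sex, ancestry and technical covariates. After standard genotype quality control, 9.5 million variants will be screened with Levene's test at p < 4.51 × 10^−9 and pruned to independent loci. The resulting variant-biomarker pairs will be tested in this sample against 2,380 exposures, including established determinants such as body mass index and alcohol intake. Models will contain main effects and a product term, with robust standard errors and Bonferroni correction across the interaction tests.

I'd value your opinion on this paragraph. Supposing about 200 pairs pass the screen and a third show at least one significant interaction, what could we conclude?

The obvious reading is that about 200 variant-biomarker pairs show genotype-dependent variance, and that for roughly 65 to 70 of them the genetic association differs with at least one measured exposure.

What could undo this is the use of one sample for both stages. When an exposure affects the biomarker, as body mass index does triglycerides, a chance genotype-by-exposure pattern also produces a chance difference in variance. The two statistics are then correlated, and screening could favour false interactions. For this to explain the result, however, many pairs would have to pass the screen through noise, and that noise would have to carry them over the second threshold too.

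The numbers argue against both. Testing 9.5 million variants against 20 biomarkers at 4.51 × 10^−9 should admit roughly one chance hit if the test is calibrated, compared with 200 observed. Bonferroni correction over 476,000 interaction tests then requires p of about 10^−7, or a z score near 5.3. Even for a strong exposure explaining 10 to 20% of biomarker variance, the correlation between stages would be roughly 0.4 to 0.5. A chance hit entering at z near 6 would thus have an expected interaction z of around 2.5 to 3, and would seldom reach 5.3. Real variance loci that only just passed the screen carry less selected noise, and strong loci carry almost none. For most exposures, the correlation will be far smaller. Selection might inflate a few borderline results, but it cannot plausibly generate dozens.

The straightforward conclusion therefore holds. About a third of the screened pairs show statistical gene-exposure interaction on the log scale, giving a sound catalogue of associations that vary with lifestyle or body composition. The other two thirds remain variance loci without a detected partner, whose interactions may be too weak to detect or involve unmeasured factors.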